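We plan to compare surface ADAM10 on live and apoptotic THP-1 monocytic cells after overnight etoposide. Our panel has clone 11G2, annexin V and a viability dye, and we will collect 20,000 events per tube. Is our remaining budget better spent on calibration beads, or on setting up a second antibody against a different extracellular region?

Best answer: Your whole comparison rests on one epitope staying available as the cell changes. Whenever a site becomes concealed, its protein is undercounted. Microscopists meet this when a precursor-specific antibody misses vesicles even without detectable cleavage, possibly because a fold or partner hides its target. Your dying cells could similarly appear depleted, and beads would only put units on the error.

On apoptotic T cells, 11G2 gives almost no staining despite greater ADAM10-dependent shedding, probably because exposed phosphatidylserine pulls its epitope close to the membrane. That remains a suspicion for THP-1, but 11G2 alone can't establish abundance. Buy the second antibody, validate it against knockout cells and surface biotinylation, and run both on cold, unfixed cells. Among dye-excluding cells, report surface loss only to the extent that the validated antibody shows it.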